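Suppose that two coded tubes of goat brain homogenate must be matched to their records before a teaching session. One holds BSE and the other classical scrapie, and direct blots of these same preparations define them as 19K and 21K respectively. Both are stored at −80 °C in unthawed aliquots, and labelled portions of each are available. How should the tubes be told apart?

Degradation is the obvious worry, but continuously frozen aliquots give little reason for it.

The subtler issue is letting one marker stand for identity. That fails when a new setting allows something else to display the marker. In rodent bioassays, goat BSE can give scrapie-like 21K in one mouse line and only 19K in another with identical PrP, so identification needs individual blots plus lower transmission efficiency in ovine VRQ mice than in ARQ and bovine PrP mice.

That difficulty requires a recipient, and here there is none. The only two candidates have known bands in this very material. Digest both with proteinase K, blot them beside the labelled portions, and assign the 19K tube to BSE and the 21K tube to scrapie.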